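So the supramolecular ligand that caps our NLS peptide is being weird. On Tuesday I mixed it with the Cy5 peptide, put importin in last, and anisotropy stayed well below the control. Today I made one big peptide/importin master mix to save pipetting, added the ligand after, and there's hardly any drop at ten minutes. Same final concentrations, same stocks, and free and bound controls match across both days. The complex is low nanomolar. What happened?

Almost certainly it's the order of addition. On Tuesday the ligand capped free peptide, whereas today it had to wait for importin to let go, and a low nanomolar complex can take minutes to hours to dissociate. Your matching controls argue against bad peptide or protein.

Tuesday's reading may not have been at equilibrium either, so test both together:

1. Set up both orders side by side, with free and bound controls, and read every five to ten minutes for two hours, or until flat. Seal the samples and keep the temperature constant.
2. Add a large excess of unlabelled NLS peptide, at least 100-fold over importin, to another portion of preformed complex. The decay gives you the off-rate, and you should allow about five half-lives.
3. Compare the endpoints. If today's order drifts down to Tuesday's value, displacement is just slow. If Tuesday's creeps up, the head start flattered the ligand, and the shared plateau is the real inhibition.

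If the chase is fast but the two orders stay apart, check total Cy5 intensity and spin the samples, since the ligand may be aggregating the free peptide.

You can still save pipetting by dispensing a peptide master mix onto the ligand, waiting 15 minutes and adding importin last. Only quote IC50s from a time when both orders agree.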